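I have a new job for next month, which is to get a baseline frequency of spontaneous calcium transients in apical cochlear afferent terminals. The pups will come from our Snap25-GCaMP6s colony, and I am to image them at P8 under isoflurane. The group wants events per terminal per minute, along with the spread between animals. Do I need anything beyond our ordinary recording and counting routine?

My first thought is to check how the indicator gets into the terminals. Baselines are a concern when it comes from AAV9-syn-jGCaMP8f injected just after birth. Detected events then run at something near a tenth of the transgenic GCaMP6 level, though that is only a crude estimate across different lines. With injected pups, I would be asking for a reporter line before starting.

These pups are Snap25-GCaMP6s, so they inherit the indicator and are already one of the lines I would ask for. The viral shortfall has no bearing on them, and I have no reason to add an injected comparison group or rescale the counts.

I will outline the terminals, detect transients with the same settings throughout, and divide each count by the minutes recorded. Then I will average within each pup and show the spread across pups. The axis will read "detected events per minute", since I can't say what share of all real events the reporter reveals.

I'll go ahead with our ordinary routine.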